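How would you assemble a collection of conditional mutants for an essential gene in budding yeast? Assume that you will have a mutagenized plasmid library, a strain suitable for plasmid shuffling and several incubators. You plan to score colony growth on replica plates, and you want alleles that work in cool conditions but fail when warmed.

Question 1: If a colony grows at 26°C and 37°C, can you conclude that it isn't temperature sensitive?

Answer: No, because it could fail between them. In BY4741/2 yeast lacking chromosomal BOI1 and BOI2, certain full-length boi1 alleles on centromeric plasmids permit growth at 26°C, fail at 35°C and permit quite good growth at 37°C. The cause is unsettled, as is how far the pattern extends to other genes.

Question 2: How should you set up the primary screen?

Answer: Start with replicas at 26, 35 and 37°C. Save every colony that grows at 26°C and fails at one or both of the higher temperatures. The 35°C plate must be included now, since later tests reach only the colonies you saved. Hits can be too rare for a small pilot to justify leaving it out.

Question 3: When can you switch to a single restrictive temperature?

Answer: You can switch once you know the allele's profile. Spot dilutions next to wild type at 26, 30, 35 and 37°C, score after two days, and repeat whenever you alter the construct. Then work at a temperature where the mutant clearly fails and wild type grows well.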